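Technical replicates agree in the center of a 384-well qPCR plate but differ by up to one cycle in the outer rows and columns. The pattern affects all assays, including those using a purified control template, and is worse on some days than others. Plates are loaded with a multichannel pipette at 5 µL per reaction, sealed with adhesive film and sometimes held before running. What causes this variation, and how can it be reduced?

Evaporation through an imperfect seal is the most likely cause. Edges seal least reliably, small losses matter at 5 µL, and variable holding times would explain the differences between days.

Address the possibilities in this order:

1. Reduce evaporation. Press compatible optical film down with an applicator, especially around the perimeter, spin for one minute at about 1,000 × g, and run promptly. Hold plates sealed at 4 °C in the dark when necessary, then spin again. Heat sealing or 10 µL reactions give more margin.
2. Check loading. Poorly seated end tips or a shallow reservoir can shortchange outer wells. Check channel calibration, reverse pipette the master mix, and add at least 2 µL of template.
3. Check the instrument. Uneven lid pressure, block temperature or optical calibration can affect edges. Confirm that the plate type is correct and calibrations are current.

To distinguish these, fill two plates from one complete mix containing template. Run one immediately and the other after your usual hold, then inspect the volumes. Depleted edge wells or a worse held plate point to evaporation, as does rising ROX signal, if your mix contains it. If both show the pattern without volume loss, load edge and center wells with a single-channel pipette. Improvement implicates the multichannel, while persistence warrants instrument service.

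Meanwhile, fill the outer two rows and columns with water and keep samples inside them.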